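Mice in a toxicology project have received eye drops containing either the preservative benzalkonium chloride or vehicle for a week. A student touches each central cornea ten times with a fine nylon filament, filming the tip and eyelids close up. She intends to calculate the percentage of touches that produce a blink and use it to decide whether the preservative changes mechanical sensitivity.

**1. What could her percentage conceal?**

It mixes blinks during pressure with blinks just after release. In rats soon after tear gland removal, the first kind can fall while the second rises enough to make a reduced response look like hypersensitivity. A fixed interval from contact cannot reliably separate them, because press durations vary.

**2. How should she score the films?**

She should mark contact and lift-off, then note when each closure starts. Sensitivity is the percentage of valid touches with a closure starting between those marks. The release-only score is the percentage with a closure only just after lift-off, using perhaps half a second as a provisional window. She should report both and their sum. If three of ten touches drew pressure blinks and four others drew release blinks, she would report 30%, 40% and 70%.

**3. Should she expect these mice to behave like the rats?**

She cannot assume so, because the evidence is narrow and each model needs its own check. If her films show few release blinks in either group, the ordinary percentage will serve.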